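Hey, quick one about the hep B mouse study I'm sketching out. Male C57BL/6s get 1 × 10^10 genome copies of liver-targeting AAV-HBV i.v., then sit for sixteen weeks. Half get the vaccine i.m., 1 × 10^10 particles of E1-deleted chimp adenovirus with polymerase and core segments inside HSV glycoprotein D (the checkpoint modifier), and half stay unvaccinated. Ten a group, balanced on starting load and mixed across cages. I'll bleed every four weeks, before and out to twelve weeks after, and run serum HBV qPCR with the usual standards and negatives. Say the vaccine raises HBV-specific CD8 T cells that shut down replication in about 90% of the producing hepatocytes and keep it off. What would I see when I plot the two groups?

I'll picture a transduced hepatocyte at week sixteen. It holds stable HBV templates and has been exporting virions for months, largely ignored by a tolerant immune system. The injected AAV has long since left the blood, so the qPCR is essentially reading current production. Each virion circulates for hours, perhaps a day, and can't infect another mouse hepatocyte, so spread won't replace any lost output.

Now the vaccine goes into muscle. Could my hepatocyte quieten down just because adenovirus or glycoprotein D stirs up the immune system? Interferons can suppress HBV replication, and unvaccinated controls don't formally separate that from antigen-specific action. But this vector doesn't replicate, it stays mostly around the muscle and draining nodes, and its cytokine burst fades within days. The cell would be back at work well before the four-week bleed. Glycoprotein D acts mainly where it is expressed, during T cell priming. To mimic your effect, either would have to sustain tenfold suppression in the liver for three months, which I find unlikely.

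Over roughly one to three weeks, the specific CD8 cells expand and arrive, and nine in ten producers stop. I wonder whether I'd miss that because templates and surface antigen can persist in silenced cells. But serum DNA depends on ongoing replication, and the old virions clear far faster than I'm sampling. The remaining cells should still produce enough to measure comfortably from a typical starting load of roughly a million copies per ml or more.

On a log plot, I'd see the groups overlapping before vaccination and the controls staying roughly flat, with some drift. The vaccinated group would fall about one log, to around 10% of control, probably mostly by week four and fully by about week eight, then stay on that lower, still detectable plateau through week twelve.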